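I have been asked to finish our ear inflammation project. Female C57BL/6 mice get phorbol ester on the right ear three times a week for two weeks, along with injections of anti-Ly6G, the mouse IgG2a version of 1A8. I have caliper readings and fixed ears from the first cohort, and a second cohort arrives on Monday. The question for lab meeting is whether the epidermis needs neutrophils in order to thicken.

Before answering, I need to know whether anything increased. This antibody can clear neutrophils completely while raising monocytes in blood and skin, and those cells might conceal an effect or produce one.

Monday's cohort therefore needs inflamed, isotype-matched controls. I'll bleed at baseline, 24 hours after each injection and before the next, then digest ears at the end. Injected antibody masks Ly6G, so within live CD45+ CD11b+ cells I'll gate neutrophils as Ly6C-intermediate and Siglec-F-negative, also CD115-negative in blood. Monocytes will be CD115-positive in blood and Ly6C-high in skin.

I'll calculate depleted-to-control ratios, with confidence intervals, from cells per microliter and per ear. Percentages would climb merely because neutrophils had gone.

If neutrophils stay down and monocytes are demonstrably steady, one regimen will do. If monocytes rise, I'll repeat with rat 1A8 and its own isotype, verifying that it leaves them unchanged. It may deplete poorly in our strain, so genetic neutropenia, checked identically, is my fallback. Until then, I can't attribute the thickness readings to neutrophils.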